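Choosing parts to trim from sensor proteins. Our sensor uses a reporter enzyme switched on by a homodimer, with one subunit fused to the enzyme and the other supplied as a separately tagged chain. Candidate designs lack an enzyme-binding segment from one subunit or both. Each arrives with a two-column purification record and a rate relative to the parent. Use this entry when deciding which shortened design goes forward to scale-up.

1. Withhold approval based on rate alone. Losing an enzyme contact, even outside the dimer interface, can release the unfused chain after purification. It can form wild-type dimers that may conceal a broken design.
2. Measure every candidate by size exclusion with multiangle light scattering at working temperature in sensor buffer, because a stable parent guarantees nothing about its derivatives.
3. Advance only active candidates that remain one species of the correct mass. Free dimers or double-mass assemblies mean the rate belongs to a mixture and cannot justify the trim.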